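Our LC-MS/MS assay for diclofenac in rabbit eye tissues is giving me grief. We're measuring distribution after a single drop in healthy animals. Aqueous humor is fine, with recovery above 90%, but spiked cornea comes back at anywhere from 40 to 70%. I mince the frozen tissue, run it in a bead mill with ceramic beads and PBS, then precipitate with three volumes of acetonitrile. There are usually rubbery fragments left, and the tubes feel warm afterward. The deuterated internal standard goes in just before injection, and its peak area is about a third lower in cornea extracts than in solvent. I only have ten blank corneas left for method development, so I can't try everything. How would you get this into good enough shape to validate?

Your likeliest problem is incomplete extraction, with diclofenac lost in the fragments and protein pellet, compounded by ion suppression. Add the internal standard to the tissue before homogenizing, since at present it corrects for suppression but not extraction losses.

Pulverize the cornea under liquid nitrogen, then mill with steel beads in reinforced tubes, using about ten volumes of cold 50% methanol. Run 30 second bursts with ice between them. Precipitate with three volumes of acetonitrile, re-extract the pellet once and combine the supernatants.

Pool powder from three corneas and divide it into roughly 10 mg portions. Compare the old and new solvents in triplicate, spiking before and after extraction. The ratio of those gives recovery, while post-extraction spikes against neat standard give the matrix effect.

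If recovery stays low, try collagenase digestion followed by acidification and extraction into methyl tert-butyl ether, checking stability and avoiding strong acid with heat, which cyclizes diclofenac. If only suppression remains, dilute the extract or use a phospholipid removal plate. A one-third loss is acceptable if the internal standard tracks it and sensitivity suffices.

Keep six corneas for individual matrix checks and one spare. Aim for consistent recovery, with accuracy and precision within 15%. Finally, re-extract a dosed cornea's pellet, because spikes cannot reveal trapped drug.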